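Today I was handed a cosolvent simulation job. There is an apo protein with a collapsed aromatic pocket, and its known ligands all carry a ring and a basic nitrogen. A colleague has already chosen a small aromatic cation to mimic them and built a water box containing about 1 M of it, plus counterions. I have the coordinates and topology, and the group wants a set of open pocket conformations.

My instinct is to submit it as built, trusting the positive charges to spread the probes out. But the Debye length here is only around 3 Å, and flat rings like to stack. If they clump, my free concentration will fall below 1 M, and I could mistake poor sampling for a pocket that rarely opens.

So I will run a plain pilot first and look at the solvent. I need ring-centre radial distributions and cluster sizes. A big peak at 3.5–6 Å, with stacks that last, means I must intervene. If everything mixes, I can keep the topology.

Assuming it clumps, I want to change only how probes meet each other. I will pin a dummy atom with zero charge in the middle of each ring and give pairs of them U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], where Rmin is 12 Å and ε is 0.0001 kcal/mol. That works out to about 3.6 kcal/mol at 5 Å and over 50 at 4 Å, with almost nothing at long range. I must type 6 Å in the Amber file, since it wants Rmin/2.

The easy mistake would be leaving the cross terms on, which would push away water and the pocket's own rings. I will zero every one with ParmEd's changeLJPair.

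I only know of support for these numbers from short runs of one probe in one force field. My own test is therefore that the stacking peak vanishes and the distribution plateaus near one. I should also warn the group that we could miss states needing two probes inside together.

Then I will run ten replicas of 20 ns and keep the last 10 ns of each, with a separate acetonitrile set as my neutral probe. I will cluster on pocket side-chain RMSD and go through the small clusters, since the big ones will probably be closed. After checking volumes, cross-pocket distances and the structures themselves, I will hand over those that redock known ligands within 2 Å.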